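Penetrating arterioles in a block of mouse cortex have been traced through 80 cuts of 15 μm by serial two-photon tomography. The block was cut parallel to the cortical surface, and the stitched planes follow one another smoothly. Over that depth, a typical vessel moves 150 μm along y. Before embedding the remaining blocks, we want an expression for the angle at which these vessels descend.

Every horizontal slice through a sphere has the same lateral centre. Any movement of that centre between planes therefore measures displacement of the images.

A vessel offers no such guarantee. Its recorded position is y_i = Y_i + d_i, the true position plus the plane's offset. Offsets can accumulate unnoticed to a few hundred microns, chiefly along one axis, and tissue registration sees only the sum. Our apparent 7° could be entirely drift.

Now surround the tissue with 90 μm fluorescent agarose beads, a few hundred per plane, each spanning about six sections. Bead b appears at y_bi = c_b + d_i, with fitting uncertainty σ_bi. Match beads by nearest neighbour. Subtracting two sightings eliminates the unknown centre c_b, leaving the residual

r = (y_bi − y_bj) − (d_i − d_j).

Independent variances add, so minimise Σr²/(σ_bi² + σ_bj²) over all offsets, setting d_1 = 0. Repeat for x. The true y–z angle is arctan[(150 − Δd_y)/1,200].

The quoted drift size rests on one instrument, so plot your own offsets against depth.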